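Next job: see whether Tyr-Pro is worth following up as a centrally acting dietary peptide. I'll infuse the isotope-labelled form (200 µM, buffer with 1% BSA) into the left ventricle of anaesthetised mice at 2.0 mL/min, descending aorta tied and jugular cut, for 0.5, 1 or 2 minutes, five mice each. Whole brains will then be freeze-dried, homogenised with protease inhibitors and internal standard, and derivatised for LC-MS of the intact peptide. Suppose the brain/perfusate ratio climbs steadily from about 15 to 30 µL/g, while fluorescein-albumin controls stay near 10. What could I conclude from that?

The ratio rises by about 10 µL/g per minute and extrapolates to about 10 µL/g at time zero, matching the albumin space. At 200 µM, the final excess of 20 µL/g represents 4 nmol/g. A 0.45 g brain therefore takes up roughly 1 nmol per minute against 400 infused, so depletion is negligible.

Could the excess merely be stuck to capillaries? With roughly 100 cm² of capillary surface per gram, that would require one molecule per 4 nm², implausibly dense for a small, hydrophilic dipeptide. Adsorption should also equilibrate quickly, raising the intercept rather than sustaining a slope. Retention inside endothelium, roughly 1 µL/g, would require about 4 mM, twenty times the perfusate concentration. Vessels may hold some peptide but are unlikely to explain most of it.

Albumin could miss small-solute leakage, but intact barriers admit sucrose at roughly 1 µL/g per minute or less, and such brief perfusion is unlikely to increase that tenfold.

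Dose matters more for extrapolation. Dietary plasma concentrations are probably at least a hundredfold lower, and circulating peptidases are largely absent from this perfusion. A carrier could be partly saturated at 200 µM, so uptake need not scale proportionally.

The likeliest conclusion is that intact Tyr-Pro enters the brain, with an apparent influx clearance of about 10 µL/g per minute, which justifies follow-up. Neither a transporter nor central activity is established. The next step is to measure intact labelled peptide in plasma and blood-cleared brain after a realistic oral dose.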